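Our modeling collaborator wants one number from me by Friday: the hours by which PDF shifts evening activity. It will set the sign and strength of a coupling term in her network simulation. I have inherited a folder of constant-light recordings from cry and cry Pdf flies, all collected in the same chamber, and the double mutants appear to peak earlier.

Her coupling term could end up describing our lamps. Without CRY and PDF, flies can peak early in bright light and late in dim light, while cry controls stay nearly fixed. I need both genotypes at about 30, 300 and 1,000 lux. I will fit day-two peaks, before the rhythms fade, and compare circular means at each level, wrapping mutant minus control into ±12 hours. If the sign changes, no single shift belongs in her model. On Friday she can have a provisional value, labeled with the chamber's measured intensity.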